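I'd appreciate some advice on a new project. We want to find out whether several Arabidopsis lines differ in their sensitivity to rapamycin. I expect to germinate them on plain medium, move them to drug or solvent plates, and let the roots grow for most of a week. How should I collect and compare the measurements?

Most of a week may outlast rapamycin's effect. At 10 µM on Phytagel, wild-type roots recover after a day or two, so final length understates the response. Check each line under your own conditions.

Mark the tips at transfer and daily. Express each day's treated growth as a fraction of that line's solvent growth on the same day. If inhibition persists, compare totals. If the fractions rebound towards 1, confirm that the early drop is sizeable and reproducible enough to distinguish lines, then try comparing early responses over one shared interval while the drug still acts.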